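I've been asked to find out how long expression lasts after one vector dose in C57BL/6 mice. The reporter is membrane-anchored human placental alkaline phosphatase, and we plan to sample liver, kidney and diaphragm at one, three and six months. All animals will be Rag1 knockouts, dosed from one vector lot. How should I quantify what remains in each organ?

An adaptive immune response to the human protein is the obvious worry, but these mice lack mature B and T cells.

More awkward is that I must quench a native activity to see an introduced one. Quenching can be incomplete, leaving a floor under every measurement. I'm reminded of a tetracycline gene switch, quiet in E. coli, that stays on uninduced in Pseudomonas putida. My floor would be surviving mouse phosphatase, which could resemble six months of stable expression.

Mouse kidney can retain high activity even with the standard hour at 65 °C and L-homoarginine. I'll use both in a 4-methylumbelliferyl phosphate assay, but establish this line's background with several vehicle-treated mice per harvest, subtracting their mean for each organ. I'll save tissue for staining and reporter mRNA too. A persistent kidney signal goes down as probable background unless it exceeds vehicle and one of those readouts confirms it.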